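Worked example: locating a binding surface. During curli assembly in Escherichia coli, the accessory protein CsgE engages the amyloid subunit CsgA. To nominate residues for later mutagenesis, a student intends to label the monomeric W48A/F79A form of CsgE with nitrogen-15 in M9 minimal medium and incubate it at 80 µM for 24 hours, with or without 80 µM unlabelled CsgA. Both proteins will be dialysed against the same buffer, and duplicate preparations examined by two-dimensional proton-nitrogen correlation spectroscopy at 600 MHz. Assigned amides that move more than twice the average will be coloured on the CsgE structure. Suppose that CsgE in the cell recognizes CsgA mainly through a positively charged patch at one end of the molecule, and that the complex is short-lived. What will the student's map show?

The map should most likely show a cluster of perturbed residues in and around the positively charged patch, with most of the remaining surface unchanged.

A short-lived complex usually exchanges rapidly on the NMR timescale. Each amide then gives one peak at the population-weighted average of its free and bound positions. Amides near CsgA experience the greatest change in environment, so they tend to exceed the cutoff even when the shifts are small. Some may also broaden. Dialysis against the same buffer keeps pH and salt differences from imitating binding.

Could W48A and F79A make this a map of a different interaction? They would have to disrupt the fold or remove the contacts that chiefly determine where CsgA binds. Here recognition depends mainly on positive charge, and neither substitution removes a charged residue. The variant is also folded, with an assigned spectrum and a structure. Losing two aromatic side chains and the ability to oligomerize could weaken binding, but that would be expected to shrink the shifts without moving them to another surface. Both spectra use the same variant, so shifts caused by the substitutions themselves cancel.

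The coloured region may include neighbours of the true contacts and an occasional isolated residue. The student should nominate the exposed lysines and arginines within the cluster that reproduces in both preparations, and test them by neutralization or charge reversal in otherwise wild-type CsgE.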